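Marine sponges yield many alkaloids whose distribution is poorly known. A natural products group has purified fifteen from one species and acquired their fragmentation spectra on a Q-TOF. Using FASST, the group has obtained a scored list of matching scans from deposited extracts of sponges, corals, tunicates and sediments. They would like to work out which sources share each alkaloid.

Begin with what the score measures. For consistently scaled intensities, C = Σ(aᵢbᵢ)/√(Σa² × Σb²), where paired peaks supply the numerator and all peaks supply the denominator.

An indexed search sees reduced peak lists. Suppose reduction removes only unpaired peaks, leaving fractions p and q of the two spectra's summed squared intensities. The numerator stays fixed, giving

C(raw) = C(reduced) × √(pq).

If p = 1 and q = 0.25, a reported 0.9 becomes 0.45. This model is idealized, but it shows how a poor match can pass. Since q belongs to the individual scan, neither a common multiplier nor a look at selected mirror plots can repair the list.

It follows that each hit needs its own recalculation. Download its original scan, or set it aside if unavailable. Pair the complete peak lists one-to-one within about 0.02 Da and evaluate C. Accept values above 0.7, starting with a minimum of three paired ions. Measure the loss for each alkaloid, which could be most of its hits, and then count the remaining putative matches by source.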